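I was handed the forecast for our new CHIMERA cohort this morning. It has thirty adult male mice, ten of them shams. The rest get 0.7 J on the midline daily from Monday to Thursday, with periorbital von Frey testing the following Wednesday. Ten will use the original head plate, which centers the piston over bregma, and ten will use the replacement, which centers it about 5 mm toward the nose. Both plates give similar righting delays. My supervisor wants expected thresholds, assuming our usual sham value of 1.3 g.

I need a separate prediction for each plate. Equal energy, hit count and righting make a single injured value tempting, but righting only tells me about loss of consciousness. Facial sensitization can depend on where the piston lands.

For the original plate, I expect a large fall, probably to half of sham or less. For the replacement, I expect something close to 1.3 g, even though the hit is nearer the tested skin. Pooling the two would roughly halve the apparent effect.

I will set each head by external landmarks and ink the piston to confirm both positions. Then I will fit threshold = sham mean + site effect and put a confidence interval on the difference between plates. I will also book grimace scoring for day five and ganglion Egr1 for day seven, since brain glial markers could rise with either plate.

This forecast has a slim evidence base, so I will treat the cohort as our own check and avoid calling the forward group pain-free. For future headache work, I will ask to have the replacement plate recentered over bregma.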